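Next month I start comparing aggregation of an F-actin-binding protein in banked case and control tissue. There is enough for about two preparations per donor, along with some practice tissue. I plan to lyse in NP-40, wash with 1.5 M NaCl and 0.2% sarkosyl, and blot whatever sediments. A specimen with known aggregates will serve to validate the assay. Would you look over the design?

Add a second validation requirement, which is that actin must vanish from the pellet. Your protocol could recover the known aggregate perfectly while also retaining filaments and their bound target. Changes in that abundant functional pool could then hide, or even reverse, the difference you want to measure.

Spend the practice tissue on a tougher sequence at 0–4 °C. Use two 0.5% Triton extractions, each spun at 20,000 × g for 20 minutes. Switch to 130,000 × g for 45 minutes for two 1.6 M sucrose washes with Triton, a 16-hour DNase digestion in 1 M NaCl with magnesium and calcium, an enzyme-free wash, and two 0.5% sarkosyl washes. Solubilize in 8 M urea with 1% SDS. Increase the stringency if actin shows, and reduce it if the reference aggregate is lost.

Give each donor one preparation of each kind, saving some homogenate, and blot all three. Base your aggregation claim on the tougher pellet, comparing blinded positive calls if the bands are faint. Reversal is not established across actin-binding proteins, and the paired pellets will show whether it affects yours.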